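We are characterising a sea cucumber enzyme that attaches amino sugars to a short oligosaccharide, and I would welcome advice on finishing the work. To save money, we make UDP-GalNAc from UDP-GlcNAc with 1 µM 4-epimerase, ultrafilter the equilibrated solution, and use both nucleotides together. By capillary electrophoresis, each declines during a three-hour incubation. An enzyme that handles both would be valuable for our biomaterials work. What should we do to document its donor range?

Your declining peaks could reflect two donors, or one donor being replenished from the other by epimerase that escaped the filter. Very little is needed. The unused isomer can drain with a half-life as short as 0.69/((kcat/Km) × [epimerase]) below saturation. Assuming 1% carryover and a kcat/Km of 100,000 per molar per second, that is about 12 minutes. I would proceed as follows, giving the first and third steps priority.

1. Challenge the filtrate with fresh UDP-GlcNAc, leaving out the transferase. Measure the isomer ratio immediately and over three hours under assay conditions. Movement towards UDP-GalNAc reveals activity. You must add the fresh sugar, because an equilibrium ratio holds steady with or without a catalyst.

2. If the ratio moves, use another removal method, such as capturing a tagged epimerase on resin. Confirm that the nucleotides survive, and challenge the solution again. Also return some epimerase deliberately to one transferase reaction. A peak that now falls faster is probably being consumed indirectly.

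3. Identify the extended oligosaccharides at early and late times. Two donors should normally produce two products. These will have equal masses and may migrate together, so establish which amino sugar was added. Product that keeps forming after its apparent donor has run out also points to replenishment.

4. Run UDP-GlcNAc that has never been exposed to epimerase, and buy or purify enough UDP-GalNAc for a separate reaction. Check that your transferase preparation does not itself interconvert them.

5. Compare donor consumption with product and UDP formation, subtracting the breakdown seen without transferase.

The evidence that filters let activity through is indirect and limited to one system, so yours may well pass. With interconversion excluded, depletion and matching products establish that both donors are used. Otherwise, you can say only that the enzyme accepts at least one.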